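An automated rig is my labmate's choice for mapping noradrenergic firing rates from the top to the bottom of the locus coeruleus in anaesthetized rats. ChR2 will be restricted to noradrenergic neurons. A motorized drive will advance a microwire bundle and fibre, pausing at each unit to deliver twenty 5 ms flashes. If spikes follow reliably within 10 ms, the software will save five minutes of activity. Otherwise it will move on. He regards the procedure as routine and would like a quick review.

Make the save decision depend on a 1 s light pulse. Some opsin-expressing neurons in rat locus coeruleus fire late and irregularly after light onset, and this rig would drive past them without leaving data to reanalyse. Expect a brief-flash rule to reject something like a third to a half of light-excited units, a figure that comes from few cells. Weak photocurrents, which take longer to bring a cell to threshold, are the probable reason.

The revised program should stop at spontaneously active units with large spikes of at least 1 ms. It should measure baseline firing, apply 1 s pulses at 445 nm and an initial 20 mW, and save the five-minute recording whenever firing increases. Only afterwards should it run 5–100 ms pulses, storing latency, jitter and the shortest effective duration together with depth. His original test remains useful at this stage, because tight locking is good positive evidence of tagging.

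Two pieces of bench work complete the design. He should stain for dopamine β-hydroxylase to confirm that expression really is noradrenergic. And since results are not the same in every lab, he should check in slices from his own preparation that long pulses excite opsin-labelled cells but not the unlabelled cells beside them. If both are excited, slow responders need a separate map.

In the intact animal, a rise in rate could also come from electrical coupling, wider circuits or heating, so units identified by that rise alone should be described as provisionally tagged.

The expected slice result is excitation confined to labelled cells. He should then build the depth map from both fast and slow responders, marking every point with the pulse length that the unit needed.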